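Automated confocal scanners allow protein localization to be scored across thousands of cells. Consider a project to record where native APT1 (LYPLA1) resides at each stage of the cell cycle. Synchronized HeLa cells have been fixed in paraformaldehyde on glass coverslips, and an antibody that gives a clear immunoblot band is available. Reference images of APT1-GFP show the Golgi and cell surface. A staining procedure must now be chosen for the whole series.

Routine Triton permeabilization can leave native APT1 invisible on any instrument, probably because its epitope is masked. Substitute denaturing antigen retrieval. Immerse fixed, quenched coverslips in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0) for 30 minutes, then heat them, submerged, at 95°C for 5 minutes. Cool, wash three times in PBS, block and stain.

Expect mainly mitochondrial labeling. The reference pattern appears to be caused by GFP and should not guide optimization. Because results vary between laboratories, first compare both treatments and adopt the one whose signal disappears in knockout cells.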